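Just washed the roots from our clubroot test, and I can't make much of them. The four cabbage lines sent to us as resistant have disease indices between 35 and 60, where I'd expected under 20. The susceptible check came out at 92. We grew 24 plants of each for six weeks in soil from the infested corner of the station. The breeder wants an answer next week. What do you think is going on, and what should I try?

My best bet is that your station's clubroot population partly overcomes their resistance. The check at 92 shows the test worked. Start by looking at the individual plant scores, with these causes in mind, likeliest first.

1. The soil contains virulent pathotypes. Substantial galls across all four lines would fit, especially if they share a resistance source. Inoculate fresh seedlings with spores from those galls, alongside spores from the check at the same dose. More disease from the former supports this, and means you need another resistance source.
2. Heavy inoculum overwhelmed partial resistance, which is common in cabbage. Expect mostly intermediate scores. Retest in clean mix at 10,000, 100,000 and a million spores per gram to see whether resistance holds at lower doses.
3. The lines are segregating. Clean plants beside severely clubbed ones suggest this, though mixed pathotypes can look similar. Ask whether the lines are fixed, and reselect if not.

Freeze the galls now at minus 20°C, separately by line. Retests take six weeks, so include the breeder's own isolate if possible, and fall back on the European Clubroot Differential set if results remain unclear.

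Next week, tell the breeder that all four lines showed partial resistance in one severe test with your local population, with the cause still unconfirmed. I wouldn't rank them on 24 plants each.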